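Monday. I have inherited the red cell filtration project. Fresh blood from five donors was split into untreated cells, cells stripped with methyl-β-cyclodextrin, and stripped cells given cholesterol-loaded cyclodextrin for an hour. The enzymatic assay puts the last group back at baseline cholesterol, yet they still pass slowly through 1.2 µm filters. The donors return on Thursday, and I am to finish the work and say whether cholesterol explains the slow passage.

I only know that the amount is back. Cholesterol-enriched domains at the rim can stay missing at normal content, so this rescue may be incomplete. On Thursday I will label live cells from all three groups with the cholesterol probe mCherry-D4 (0.55 µM, 25 minutes, 20 °C), wash, attach them briefly to poly-L-lysine and take confocal images immediately. I will count rim and central domains per cell face. Content, counts and the share at the rim must all match untreated replicates. Otherwise I will report partial repletion, which cannot rule cholesterol out.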